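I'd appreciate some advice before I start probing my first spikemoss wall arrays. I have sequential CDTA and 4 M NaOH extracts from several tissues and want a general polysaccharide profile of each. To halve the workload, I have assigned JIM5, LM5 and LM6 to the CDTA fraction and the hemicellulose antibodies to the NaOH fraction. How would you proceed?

That profile would probably show a misleading shortage of pectin, because spikemosses give up most of their extractable pectin signal only at the NaOH step. Move JIM5, LM5 and LM6 to that fraction first. Loss of methyl esters is no reason to exclude JIM5, which can detect homogalacturonan even after 4 M NaOH. Its response varies between labs, so add LM19. Few spikemosses have been examined, so also probe CDTA if stocks permit, and calculate NaOH / (CDTA + NaOH) per antibody from unsaturated spots representing equal starting wall mass.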